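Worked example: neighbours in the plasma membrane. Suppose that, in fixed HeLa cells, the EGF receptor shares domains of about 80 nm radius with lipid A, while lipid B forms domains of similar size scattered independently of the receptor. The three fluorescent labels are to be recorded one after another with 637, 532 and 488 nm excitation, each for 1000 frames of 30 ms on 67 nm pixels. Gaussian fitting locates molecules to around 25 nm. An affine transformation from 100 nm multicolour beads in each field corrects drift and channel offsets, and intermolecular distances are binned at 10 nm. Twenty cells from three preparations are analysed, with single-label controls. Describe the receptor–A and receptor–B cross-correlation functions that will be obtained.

Cross-correlation compares the number of pairs at each separation with the number expected for independent distributions. The receptor–A function should therefore exceed 1 at short distances, while the receptor–B function should stay near 1. Lipid B's own clustering does not raise it, because B domains are no more likely to lie near a receptor than anywhere else.

Could movement between the sequential recordings spoil this? Each channel takes 30 seconds, so the whole acquisition lasts roughly a minute and a half. Bright beads in the same field can be located more precisely than single molecules, and a reasonable rough estimate of the error left after correction is 10–20 nm. Localization error already blurs pair separations by about 35 nm along each axis, and the domains are 160 nm across. Erasing their overlap would require an offset comparable to the domain size. The likely residual will only lower and broaden the peak slightly, and shifting two independent patterns cannot create a systematic correlation between them.

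The expected curves therefore stand. The receptor–A function will be highest near zero separation and decline smoothly, reaching 1 at roughly 160–200 nm, the domain diameter plus some blur. Its height depends on how sparse the domains are and what fraction of each molecule occupies them. Averaged over twenty cells, the receptor–B function will be flat at about 1, with the most scatter in the smallest distance bins, which contain the fewest pairs.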